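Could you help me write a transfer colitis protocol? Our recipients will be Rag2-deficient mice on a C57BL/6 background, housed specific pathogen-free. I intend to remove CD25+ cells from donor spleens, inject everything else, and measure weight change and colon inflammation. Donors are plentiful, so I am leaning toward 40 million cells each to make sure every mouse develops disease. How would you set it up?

Use 20 million cells. At 40 million, this preparation leaves mice gaining weight with healthy colons, although the mixture is exactly the same.

The larger inoculum brings together the three requirements for protection: a big conventional CD4 pool, B cells, and Foxp3+ regulatory cells that escape removal because they lack CD25. With the other two present, roughly 6 million conventional cells protect, whereas 2–3 million do not.

1. Make a single-cell spleen suspension and deplete CD25+ cells. Check the depletion by flow cytometry, remembering that a clean CD25 stain does not mean that all Foxp3+ cells are gone.
2. Count after depletion. Each dose of 20 million should contain about 3 million CD4+CD25− cells.
3. Inject that dose intravenously, and do not top it up with leftovers.
4. Agree on humane endpoints beforehand and watch the animals closely. Without intervention, most die in four to five weeks.
5. Have colon sections scored blind on day 28, or sooner for any mouse reaching an endpoint. An animal can put on weight despite severe colitis.

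Should the project need twice the T cells, take away the B cells. You can give 20 million splenocytes counted after both CD25 and B220 depletion, or 6 million enriched CD4+CD25− cells. Both produce disease.

If you must raise the dose and keep the B cells, pilot it first. Split one preparation between matched recipients at 20 million and at the higher dose, and score as in step 5. That tells you whether the extra cells reduce disease, though not why. Adopt the higher dose only if it produces definite colitis that is at least as severe. If neither group develops disease, check depletion and microbiota and try fewer cells. If the higher dose is milder, return to 20 million or remove the B cells.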